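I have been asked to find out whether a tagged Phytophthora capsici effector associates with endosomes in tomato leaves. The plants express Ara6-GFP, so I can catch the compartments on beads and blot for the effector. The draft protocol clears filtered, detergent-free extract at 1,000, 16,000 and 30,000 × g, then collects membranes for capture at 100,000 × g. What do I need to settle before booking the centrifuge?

That third clearing spin bothers me. In Nicotiana benthamiana infected with P. infestans, tagged RXLR effectors come down with Ara6 mainly from the 30,000 × g pellet, and only weakly from the 100,000 × g pellet that follows. Tomato and this effector need not behave alike, but I risk binning my best material and calling the result negative.

Could I just blot the pellets and choose? No, because in the P. infestans case both contain bait and effector before capture. I need to compare what stays on the beads.

I'll clear one extract at 1,000 × g for 10 min and 16,000 × g for 40 min, then collect successive pellets at 30,000 and 100,000 × g, for 1 h each. Each gets its own anti-GFP pull-down. Eluates representing equal leaf mass go on one gel, probed for effector, Ara6 and an endoplasmic reticulum marker. I'll adopt whichever gives more effector without that marker, or both if they are close. For the first preparation, both pellets go onto beads.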